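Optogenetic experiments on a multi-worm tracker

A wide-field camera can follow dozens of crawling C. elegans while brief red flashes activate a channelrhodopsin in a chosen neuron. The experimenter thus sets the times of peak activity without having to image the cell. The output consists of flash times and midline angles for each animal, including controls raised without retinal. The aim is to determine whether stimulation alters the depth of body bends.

Split each posture into undulation and turning before averaging responses. These tend to change in opposite directions, so summed absolute angles can conceal a response, which signed and phase analyses may also overlook. Take the first two principal components of wild-type postures spanning travel and turns, and confirm that they describe a travelling wave. From angles θ, form u = (θ·e₁)e₁ + (θ·e₂)e₂ and the remainder r = θ − u. Average Σ|uᵢ| and Σ|rᵢ| around flashes during forward crawling, using identical components for controls. Examine both before concluding that stimulation leaves bending unchanged.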